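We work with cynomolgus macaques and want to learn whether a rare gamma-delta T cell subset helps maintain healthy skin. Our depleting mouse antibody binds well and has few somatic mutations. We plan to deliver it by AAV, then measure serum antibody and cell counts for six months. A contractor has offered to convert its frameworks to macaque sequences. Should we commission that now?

Hold off, and first test the unchanged variable domains on macaque IgG1-LS, using intramuscular AAV9 with three miR-142 target sites and no immunosuppression. Fear of rapid rejection stems mostly from highly mutated HIV antibodies, which may greatly overstate your risk, and framework conversion can reduce affinity.

The supporting evidence is slim and comes from rhesus NK cell work, so check a few of your own animals for all six months. Reconsider conversion if anti-drug antibodies increase while serum levels collapse and the subset returns. A small, passing increase alone is acceptable.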